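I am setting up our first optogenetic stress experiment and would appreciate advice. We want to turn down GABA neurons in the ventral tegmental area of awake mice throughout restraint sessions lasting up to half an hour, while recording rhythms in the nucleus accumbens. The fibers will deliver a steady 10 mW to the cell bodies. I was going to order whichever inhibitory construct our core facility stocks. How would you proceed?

Ask specifically for eNpHR3.0. Its effect on accumbens rhythms spans 30 minutes in this preparation, while eArch3.0's subsides over one. The contrast could reflect the ion pumped, expression, wavelength, light timing, or a rhythm recovering despite inhibited neurons, with no clear favorite among them. Other groups' results vary, so follow responsive units in a few mice, comparing early, late and post-light rates with light-off rates during restraint. If suppression slips or firing overshoots, try shorter illumination or validate another tool. Otherwise, proceed with eNpHR3.0 and equally illuminated fluorophore-only controls.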